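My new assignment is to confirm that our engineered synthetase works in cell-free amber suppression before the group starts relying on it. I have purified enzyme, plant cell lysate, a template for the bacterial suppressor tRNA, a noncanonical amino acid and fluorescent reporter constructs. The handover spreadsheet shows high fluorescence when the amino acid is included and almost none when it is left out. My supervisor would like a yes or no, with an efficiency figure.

The spreadsheet tells me that the signal needs the analogue, but it leaves open who charges the tRNA. The lysate brings synthetases of its own. In tobacco BY-2, these apparently load 4-azido-phenylalanine onto the E. coli tyrosine suppressor, so a useless preparation could produce exactly this pattern. Above all, I need a reaction missing nothing except our enzyme.

First, I will set up five conditions in replicate: complete, without analogue, without synthetase, without template, and a reference reporter with no amber codon. I will start at 5 mM analogue, 25–75 nM PCR-generated tRNA template and 1–5 µM synthetase. I will use the purified stock, because carrying over lysate that is still expressing the enzyme can cost nearly all the yield, probably through competition for expression machinery.

Next, I will subtract the template-free value from everything. With C for complete, H for synthetase-free and R for reference, I will report total suppression as C/R, host-only suppression as H/R and the gain as (C − H)/R. The routes draw on the same tRNA and ribosomes, so I must not present that gain as a rate or as our enzyme's share of the product.

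My answer is yes only if C reliably beats H. A tie or a flat titration could mean inactive or masked enzyme, so I cannot just call it saturation. If both readings approach R, I will lower the analogue or tRNA and titrate again, including zero enzyme.

Then I will try a second accepted substrate, such as O-propargyl-tyrosine if our variant takes it, with its own omission controls. Finally, click labeling or mass spectrometry will check what went into the protein, though neither identifies the charging enzyme.

Host charging is thinly documented, so I will measure H for each analogue, tRNA and lysate. Wherever it is at background, the spreadsheet's simple comparison will do.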